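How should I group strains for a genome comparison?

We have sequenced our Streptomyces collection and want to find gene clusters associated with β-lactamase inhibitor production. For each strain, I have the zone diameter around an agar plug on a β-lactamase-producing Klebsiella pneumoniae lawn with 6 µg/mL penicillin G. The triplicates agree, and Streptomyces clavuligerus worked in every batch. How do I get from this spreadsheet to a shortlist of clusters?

The natural first move is to label strains as producers or nonproducers and look for clusters confined to the producers. However, your nonproducers may include weak producers, which would make a relevant cluster look irrelevant. At 6 µg/mL, partly inhibited β-lactamase can probably still protect the lawn. Triplicates repeat that blind spot, and S. clavuligerus is too strong to expose it.

Repair the labels first. Retest plugs from day 7–8 soy agar cultures at 0, 6 and 60 µg/mL penicillin G, confirming that the lawn is confluent and sterile plugs give no zone.

Among strains with no zone on the penicillin-free plate, distinguish those active at both doses, those active only at 60, and those with nothing detected. Treat strains that clear without penicillin as unresolved, since an antibiotic could conceal an inhibitor. Confirm candidates by checking that methanol extracts block nitrocefin hydrolysis, then compare genomes with the confirmed weak strains counted as producers.

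Evidence for the higher dose is narrow, so only your retest can tell you how many labels will change.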